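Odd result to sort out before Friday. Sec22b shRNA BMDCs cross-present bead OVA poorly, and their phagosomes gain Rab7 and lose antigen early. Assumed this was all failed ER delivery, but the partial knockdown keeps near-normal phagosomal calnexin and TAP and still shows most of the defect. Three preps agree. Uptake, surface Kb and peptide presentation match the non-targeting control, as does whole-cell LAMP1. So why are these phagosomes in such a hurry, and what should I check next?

My best bet is loss of IRAP storage endosomes, which Sec22b shRNA can deplete. They slow phagosome maturation and IRAP trims peptides, so losing them could explain early Rab7, antigen loss and poor cross-presentation despite normal calnexin and TAP. That link is unproven, so also consider:

1. ER contacts with phagosomes are reduced. Sec22b tethering affects phagosomal lipids and slows maturation, which calnexin levels could miss. Quantify contacts by electron microscopy and try rescue with an artificial ER tether.

2. The hairpin has an off-target effect, possibly including the endosome loss. Three preps don't exclude this, and a large defect with partial knockdown fits. Test a second hairpin and shRNA-resistant Sec22b, falling back on a knockout if they disagree.

3. NOX2 recruitment is reduced, allowing faster acidification and proteolysis. Measure phagosomal ROS and ratiometric pH, and check gp91phox recruitment if they differ.

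Before Friday, stain control and partial knockdown cells for Sec22b, IRAP and syntaxin 6. Take unsaturated confocal stacks at identical settings and plot each marker against Sec22b per cell. If both stay normal, move down the list. If both fall, follow up alongside IRAP knockout cells, since inhibitors don't reproduce the faster maturation.

If there's time, titrate leupeptin (about 5 to 50 µM) or low-dose chloroquine on both groups, measuring bead OVA remaining and cross-presentation, with peptide controls. Wash and fix the DCs before adding T cells. Closing the gap would implicate premature degradation. If OVA survives but presentation stays low, consider lost IRAP trimming and check export to the cytosol.

Include phagosomal LAMP1 at 15, 30, 60 and 120 minutes, since normal whole-cell levels say nothing about lysosome fusion.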